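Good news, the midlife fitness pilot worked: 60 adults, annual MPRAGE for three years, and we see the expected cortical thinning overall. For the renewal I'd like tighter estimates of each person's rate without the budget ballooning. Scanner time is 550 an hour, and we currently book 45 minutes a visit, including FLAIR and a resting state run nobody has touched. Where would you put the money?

I'd put it into longer follow-up and several short T1s per visit, paid for by dropping the resting state. Time span matters most. Assuming linear change and independent errors, going from three annual scans to five cuts the standard error of each person's slope by about 55%. Even adding only the final scan cuts it by about half, so keep the same 60 people and favour late visits over frequent ones.

Book 30 minutes, which costs 275 rather than 412.50 and saves 8,250 per wave. Keep your original MPRAGE unchanged for continuity, then add three or four accelerated T1s of one to two minutes each, if your scanner offers compressed sensing or Wave-CAIPI. Otherwise, add a second standard MPRAGE. Reposition the participant midway so that positioning error averages out too. Process the scans separately through a longitudinal pipeline and combine the estimates, allowing for an offset between sequences. Four scans would at best halve the error, and in practice will do less because they share that day's physiology and scanner state.

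Before fixing the design, scan about 12 people twice, a week or so apart, for 6,600. That separates within-session from between-day noise and gives reviewers a measured precision figure. If between-day noise dominates, two separate visits at the final wave will buy more than extra scans in one sitting. Compare the implied slope error with the spread of rates in similar cohorts with long follow-up, even for mean thickness. Averaging over the cortex shrinks true differences along with the noise, so it may tell people apart little better than a typical region does.

Keep FLAIR at the first and last renewal visits if vascular health is part of the story, and keep resting state only if it earns a named aim and an analyst. More participants would be the better buy for testing an average fitness effect, but won't sharpen anyone's own rate. Spend what remains on retention, and ask the centre about minimum booking lengths and planned upgrades before you submit.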